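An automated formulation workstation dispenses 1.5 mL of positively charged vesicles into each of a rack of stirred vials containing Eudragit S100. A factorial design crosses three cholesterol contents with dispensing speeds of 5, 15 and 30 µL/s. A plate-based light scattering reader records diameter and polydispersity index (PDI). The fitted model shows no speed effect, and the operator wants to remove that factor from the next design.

Consider how each vial acquires its size distribution. Dispensing a volume V at rate Q takes t = V/Q, here 300, 100 or 50 seconds. Let τ be the time a vesicle needs to collect enough polymer to become negative. Whenever t greatly exceeds τ, positive vesicles enter a crowd of negative ones and can stick to them, even with polymer to spare. If that holds at every programmed speed, all vials aggregate similarly and the fitted effect vanishes. Exposing the effect requires shrinking t until the vesicles change sign almost together. This argument gives the procedure.

1. Record diameter, PDI and zeta potential before coating.
2. Keep the polymer in the receiving vial. Start with 5 mM lipid and an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirred on ice at 1000 rpm for 30 minutes.
3. Most importantly, widen the speed range. Run replicates at one existing speed, at 250 µL/s (six seconds) and as one quick shot, by hand if the robot cannot manage it.
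4. Select the speed that reproducibly stays nearest the uncoated diameter and PDI. Clusters also carry polymer, so negative zeta potential confirms adsorption without ranking the speeds.
5. If aggregation continues, increase stirring, dilute the vesicles or raise their charge. Separately, move polymer concentration both down and up, since a shortage causes clumping while extra polymer does not always help.
6. Inspect the chosen batch by electron microscopy, because a low PDI can conceal clusters.

The operator may drop the factor only if the quickest shot also gives no gain. This mechanism is inferred, and support for the rate effect is limited to one bench-scale formulation, so the necessary speed must be found on this workstation.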